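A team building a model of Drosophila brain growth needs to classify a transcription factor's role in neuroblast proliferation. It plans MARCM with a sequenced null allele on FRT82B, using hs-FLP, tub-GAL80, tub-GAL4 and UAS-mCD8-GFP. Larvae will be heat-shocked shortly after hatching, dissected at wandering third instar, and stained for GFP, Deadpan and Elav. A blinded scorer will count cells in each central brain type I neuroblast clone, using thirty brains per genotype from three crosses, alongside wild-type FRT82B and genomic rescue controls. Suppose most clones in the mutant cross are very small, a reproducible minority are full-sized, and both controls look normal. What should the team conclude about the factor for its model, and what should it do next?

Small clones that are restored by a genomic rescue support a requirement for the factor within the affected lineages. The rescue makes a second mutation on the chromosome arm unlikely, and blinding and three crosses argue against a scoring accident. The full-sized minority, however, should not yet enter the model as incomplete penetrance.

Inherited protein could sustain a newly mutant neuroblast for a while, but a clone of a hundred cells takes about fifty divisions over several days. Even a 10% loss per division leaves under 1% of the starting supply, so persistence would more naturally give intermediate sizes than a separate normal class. The simpler possibility is that these clones still carry a working allele. Could the label turn on without the event it is meant to report? Any failure of GAL80 would do that, and nothing in the design measures it. Logic raises the possibility, but its importance emerged only by experiment, and the data are still sparse. Neuroblasts in the central brain shut down intact tub-GAL80 fairly often and pass that state to their progeny. With some stocks, roughly one labeled clone in five can be heterozygous, and neither brightness nor shape identifies it.

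The next experiment should therefore genotype every clone, using a GAL4-independent marker distal to the FRT on the GAL80 chromosome arm. True mutants lose that marker even if inherited protein lingers. Siblings reared alike without heat shock would show how much background this stock produces. Meanwhile, the model should list the factor as required for normal lineage growth, possibly in every type I lineage. An escaping population belongs in it only if verified mutants also reach full size.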